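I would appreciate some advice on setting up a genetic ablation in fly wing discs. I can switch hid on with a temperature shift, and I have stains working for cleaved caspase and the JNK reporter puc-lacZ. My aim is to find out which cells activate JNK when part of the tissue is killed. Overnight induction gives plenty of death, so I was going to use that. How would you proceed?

Limit induction to about 6 h at 30 °C, then allow 6 h at 18 °C before dissecting. The reporter needs hours to build up after caspases activate, yet it fades in advanced apoptosis. Immediate dissection after a short pulse thus shows little response, while overnight induction plus recovery can make survivors seem the only responders.

Treat these times as provisional, and compare with end-of-pulse discs and equally shifted discs lacking hid. Extend recovery if you see caspase without reporter induction. Shorten the pulse if killing is heavy and only survivors are labeled.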